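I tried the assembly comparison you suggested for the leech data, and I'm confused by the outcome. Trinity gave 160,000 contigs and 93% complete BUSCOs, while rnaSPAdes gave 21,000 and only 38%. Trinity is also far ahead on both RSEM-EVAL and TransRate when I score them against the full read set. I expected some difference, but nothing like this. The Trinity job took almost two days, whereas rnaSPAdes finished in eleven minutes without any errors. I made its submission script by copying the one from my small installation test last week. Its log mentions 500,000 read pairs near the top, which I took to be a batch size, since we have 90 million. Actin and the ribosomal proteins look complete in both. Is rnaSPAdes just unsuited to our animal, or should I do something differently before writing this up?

rnaSPAdes almost certainly assembled your installation test reads. The 500,000 pairs would be its whole input, which explains both the eleven minutes and why mainly abundant transcripts, such as actin, came out complete.

Check the input paths in params.txt or spades.log. If they name the test files, replace them with the trimmed reads Trinity used. If they look right, count the reads in those files and look for a leftover subsampling step.

Rerun in a fresh output directory, matching Trinity's strandedness. Raise the test job's resources too: 16 to 32 threads, 128 to 250 GB and 48 hours is a reasonable request, with -t and -m set to match. Expect hours of runtime. Confirm that all the pairs were read, then rescore and write up that comparison instead.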